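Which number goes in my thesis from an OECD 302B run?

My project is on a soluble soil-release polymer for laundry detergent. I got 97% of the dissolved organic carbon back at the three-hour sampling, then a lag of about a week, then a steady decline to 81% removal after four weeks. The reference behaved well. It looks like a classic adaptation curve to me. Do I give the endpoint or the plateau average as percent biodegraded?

Neither is percent biodegraded yet. Slow cleavage followed by sorption of the pieces can also produce a lag and decline, and at three hours those pieces had not formed. Call it 81% DOC removal, and say that sorption was not excluded and true biodegradation may be considerably less.

You can settle it by following oxygen and DOC together in sealed, pressure-logging bottles with NaOH traps. Keep the sludge loading high: 100–500 mg/L, aerated overnight and washed, at 2.5–4 times the polymer carbon by mass. Allow ample headspace, and run replicates with blanks, reference and toxicity controls for 28 dark days at a fixed 22–25 °C.

Oxygen used, in grams, is 32ΔPV/(8.314T), with pressure drop and headspace in SI units and T in kelvin. Subtract the blank and express the result as a percentage of the dose's theoretical demand. That goes in your thesis. If it misses 60% and sits far below those bottles' DOC removal, look for fragments in the solids. This pitfall is documented for very few materials, so don't borrow a correction factor.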